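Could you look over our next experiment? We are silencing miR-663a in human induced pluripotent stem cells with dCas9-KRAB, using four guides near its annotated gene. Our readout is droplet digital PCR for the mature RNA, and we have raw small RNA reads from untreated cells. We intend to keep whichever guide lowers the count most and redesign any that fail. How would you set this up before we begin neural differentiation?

An unchanged count could make you discard a working guide. The miR-663a sequence also occurs in transcribed ribosomal DNA (rDNA), as do miR-1275 and miR-4466, and older assemblies miss most of those repeats. I would proceed as follows.

1. Query a telomere-to-telomere assembly with mature miR-663a alone to list candidate sources.
2. Remap your reads, allowing multimappers and removing rDNA filters. Reads wholly inside shared sequence cannot identify their locus.
3. Judge repression with a precursor assay in flanking sequence unique to the annotated gene.
4. Most importantly, delete that hairpin, confirm the clones by sequencing, and measure mature RNA beside parental cells. Use a target-free synthetic RNA pool as the blank.
5. Divide the normalised, blank-corrected clone count by the parental count. This estimates the fraction that even perfect silencing would leave.

Do not assume that anything will remain. Transcription of a repeat does not demonstrate mature output, and even miR-1275 can lose its signal when its annotated gene is removed. Laboratories disagree about the repeats' contribution, so settle it in your stem cells before ranking guides.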